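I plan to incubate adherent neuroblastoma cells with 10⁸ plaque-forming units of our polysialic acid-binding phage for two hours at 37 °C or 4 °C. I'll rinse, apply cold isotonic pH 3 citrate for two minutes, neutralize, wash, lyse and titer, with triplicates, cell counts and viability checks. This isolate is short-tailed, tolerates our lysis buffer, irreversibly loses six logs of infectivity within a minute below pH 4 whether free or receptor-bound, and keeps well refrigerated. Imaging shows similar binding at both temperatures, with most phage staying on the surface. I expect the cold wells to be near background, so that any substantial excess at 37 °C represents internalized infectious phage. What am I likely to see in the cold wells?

The cold wells should bind plenty of phage but take up very little, since endocytosis largely stops at 4 °C. Their titer therefore depends on how much surface phage survives the citrate. Even if all 10⁸ plaque-forming units remained after rinsing, a six-log loss would leave about 100 per well. If one percent remained, it would leave about one.

Acid might fail to detach the phage, but yours is inactivated even while receptor-bound, and irreversibly, so neutralization and lysis will not revive it. Phage stuck to the plastic meets the same acid. Residual rinse is unlikely to lift buffered citrate by a whole pH unit. Killing could be slower in the cold, if your figure was measured warm, but you allow twice the time, and rinsing has already reduced the load. Moreover, both groups enter the same cold treatment with similar surface loads, so slower killing would raise both titers without creating a large excess at 37 °C.

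A few particles might shelter beneath cells or between them. Those spaces are open to the medium, however, and acid diffuses across cellular distances in seconds or less, reaching them far more easily than a phage can. Uptake during handling is another route to protection, but that requires the cold cells to warm up before the acid arrives.

Could the cold wells instead read low for the wrong reason? Your imaging rules out poor binding, the phage keeps well refrigerated, and it tolerates the lysis buffer. In the warm wells, some internalized phage may be degraded, eject its DNA or be inactivated in acidic compartments. Those losses would shrink the excess, so it may understate total entry, but your claim concerns only phage that is inside and still infectious.

I would expect the cold wells to be at or near background, probably from no detectable plaques to some tens of plaque-forming units per well. Go ahead as planned, and read a substantial excess at 37 °C as internalized infectious phage.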